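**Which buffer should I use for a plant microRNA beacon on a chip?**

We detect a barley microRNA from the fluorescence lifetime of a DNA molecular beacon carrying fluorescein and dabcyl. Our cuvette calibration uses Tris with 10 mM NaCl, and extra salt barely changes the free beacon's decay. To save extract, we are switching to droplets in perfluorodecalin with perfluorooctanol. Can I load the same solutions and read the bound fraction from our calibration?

**Best answer:** Raise the NaCl to 150 mM first. Your beacon is a labelled hairpin, and low salt can alter such a probe's decay in that oil mixture. Your calibration could then misread the change as a difference in bound target. The cuvette salt test cannot warn you, because it has no oil interface.

Try 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, with 1 µM beacon for the initial checks. Bring every aqueous feed to that composition, including the extract. Record free and fully bound beacon in both a cuvette and droplets, and compare the individual lifetimes and amplitudes. Also confirm that equilibrated samples look the same all along the channel.

If a mismatch remains, increase salt in both formats until they agree. Failing that, try a surfactant that passivates the interface better and repeat the checks. Then rebuild your calibration in the final buffer, since salt also affects hybridisation.

The evidence for 150 mM is narrow, so let your own beacon's comparison settle the concentration.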